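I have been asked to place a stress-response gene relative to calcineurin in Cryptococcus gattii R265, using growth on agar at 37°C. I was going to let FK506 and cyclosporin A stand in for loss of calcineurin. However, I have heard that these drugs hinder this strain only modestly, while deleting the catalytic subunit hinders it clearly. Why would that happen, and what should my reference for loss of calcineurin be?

The gap is real, though less distinct for cyclosporin A, and its cause is unsettled. Inhibition might be incomplete, or lacking the whole protein before heating might do extra harm. Either way, drug plates would understate the dependence. Agar alone would also mislead me, because R265 calcineurin mutants outgrow those of sensitive C. gattii strains there but lose that advantage in shaken liquid. My reference will be two independent calcineurin deletions, compared with their parent and my stress-gene mutant on YPD agar and in shaken YPD, at 24°C and 37°C.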